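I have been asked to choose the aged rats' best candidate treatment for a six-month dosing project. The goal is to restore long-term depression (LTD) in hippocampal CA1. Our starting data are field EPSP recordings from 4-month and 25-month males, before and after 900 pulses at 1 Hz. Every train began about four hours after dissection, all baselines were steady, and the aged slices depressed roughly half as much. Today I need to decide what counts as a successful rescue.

LTD induced at 1 Hz can take hours after slicing to become fully expressible, and aged tissue takes longer. Our four-hour gap could therefore largely close without treatment, and a drug that merely hastened its emergence would look like a rescue.

Before ranking anything, I need to know whether capacity is reduced. I will log dissection as time zero, hold slices at 28–30°C with a calcium/magnesium ratio above 1.5, and record at 25–28°C. Trains will start at 5–7 hours, with times balanced across ages. Percentage LTD is 100 × (1 − slope at 30–40 minutes after the train / baseline slope).

That window rests on one laboratory's work, so I will first plot LTD against time since dissection, using separate slices, and confirm that both ages have levelled off. If a gap persists there, closing it becomes my definition of rescue. If it vanishes, the target is a delay, and the project needs rethinking. Nobody knows which window better reflects the living brain, so I will report the 3–5 hour results separately too.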